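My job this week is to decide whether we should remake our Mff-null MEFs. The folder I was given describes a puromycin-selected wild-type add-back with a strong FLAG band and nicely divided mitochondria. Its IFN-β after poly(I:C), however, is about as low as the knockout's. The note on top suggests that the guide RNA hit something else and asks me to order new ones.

I can't blame the guide yet. Stable Mff may be overphosphorylated at serine 146, the AMPK site, which would allow fission while leaving MAVS signaling weak. The band and the images therefore prove nothing about antiviral function.

Support for that explanation is thin, so I'll measure phosphorylated over total Mff beside parental cells. I'll also transfect the knockout transiently with wild type or vector, stimulate the next day, and read IFN-β eight hours later. If that rescues, we keep the clone, and I'll use non-phosphorylatable S146A for a lasting add-back.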